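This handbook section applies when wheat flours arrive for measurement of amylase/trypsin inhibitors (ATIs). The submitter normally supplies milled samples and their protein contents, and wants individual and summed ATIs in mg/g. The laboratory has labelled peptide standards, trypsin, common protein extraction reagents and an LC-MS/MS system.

1. Extract 50 mg flour twice at room temperature, using 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) for 30 minutes each time. This choice matters most, because ATIs are salt-soluble. Hot propanol/Tris/DTT with acetone precipitation recovers bulk protein well but tends to yield less 0.19, 0.53 and WASI, without improving CM types.
2. Combine and vacuum-dry the supernatants, which avoids precipitation losses.
3. Dissolve in 1:1 Tris (pH 8.5) and 1-propanol, then add labelled peptides. They compensate for ion suppression but not for poor extraction.
4. Reduce and alkylate to open the disulfide-bonded proteins, then dry and digest overnight with trypsin.
5. Inspect peptide specificity manually, because 0.19 and 0.53 are nearly identical. With absolute calibration, subtract moles of 0.53 from moles of shared peptides to obtain 0.19.
6. Multiply whole-extract nanomoles by kDa and divide by milligrams of flour to obtain mg/g. Also report ATI per total protein if protein contents differ.
7. Compare each ATI in replicate preparations by both workflows, because laboratories disagree on the ranking and bicarbonate may not recover everything.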